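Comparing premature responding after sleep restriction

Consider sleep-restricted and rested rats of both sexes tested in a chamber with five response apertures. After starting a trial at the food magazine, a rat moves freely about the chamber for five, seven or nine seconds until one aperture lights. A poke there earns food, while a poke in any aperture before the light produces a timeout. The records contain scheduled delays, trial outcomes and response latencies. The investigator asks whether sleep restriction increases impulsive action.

A hasty tally of early pokes would understate premature responding if the animals had to hold a position and could withdraw and return before the cue. Such canceled responses then need their own score. These rats, however, move freely during the delay. With no required hold, there is no withdrawal to classify, and leaving the magazine is ordinary behavior. The conventional count of premature pokes is the right measure, and the analysis proceeds as usual.

1. Classify each trial as premature, correct, incorrect or omitted. Exclude any correction trials repeated after errors, applying the same rule to both groups.

2. Calculate each rat's premature percentage as 100 × premature trials / all included trials. This prevents animals that start more trials from appearing more impulsive for that reason alone.

3. Plot the percentage at each scheduled delay. Longer waits usually provoke more early responses, and pooling them with easy trials can weaken a difference.

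4. Test sleep condition, delay and their interaction, accounting for sex and repeated observations of each rat. Inspect individual values to see whether a few animals determine the outcome.

5. Compare completed trials and mean response latencies. A tired rat might make few early pokes because it is slow or uninterested in food.

6. Examine attention separately through accuracy and omissions. If these errors are rare, calculate reaction-time skewness for each rat and delay as n × Σ(x − mean)³ / [(n − 1)(n − 2)s³], where x is a reaction time, n is the number of trials contributing one and s is their sample standard deviation. Verify that a high value reflects more than one slow trial.

7. Report the group difference in premature responding, with its confidence interval, at each delay. This answers the investigator's question about impulsive action in this task.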